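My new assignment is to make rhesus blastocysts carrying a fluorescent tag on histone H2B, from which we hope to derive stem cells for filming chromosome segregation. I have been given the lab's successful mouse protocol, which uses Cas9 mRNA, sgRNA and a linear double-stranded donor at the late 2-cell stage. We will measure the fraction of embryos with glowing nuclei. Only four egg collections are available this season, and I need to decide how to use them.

I should borrow my timing from the closer relative. In cynomolgus macaques, knock-in appears to decline steeply from zygote to two cells and further at four, so neither copying the mouse stage nor chasing genome activation is likely to help. Applying this to rhesus is an extrapolation from slender evidence, but zygotes are my best starting point. Only a win over zygotes injected alongside would persuade me to go later.

I will watch for two pronuclei from roughly six hours after sperm injection, then give 1–3 pl containing 100 ng/µl Cas9 mRNA, 50 ng/µl sgRNA and 100 ng/µl donor with arms near 800 bases.

For extra yield, I will weaken the competing microhomology repair pathway using 100 ng/µl CasRx mRNA and four POLQ guides at 50 ng/µl apiece. Half of each collection will receive control guides instead. I will check POLQ by quantitative RT-PCR, compare fluorescent blastocysts per injected embryo within collections, and sequence both junctions. Any resulting cell lines will need genomic checks, since little is known about the knockdown's safety.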